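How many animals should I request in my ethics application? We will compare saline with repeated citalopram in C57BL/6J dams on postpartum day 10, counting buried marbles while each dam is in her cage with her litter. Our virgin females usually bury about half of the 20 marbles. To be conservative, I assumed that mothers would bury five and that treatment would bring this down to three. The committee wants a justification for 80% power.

Change the design before calculating anything. Dams with pups bury about one marble, so your assumed drop of two is larger than the whole likely baseline. More mice cannot fix that, and neither can moving the family to a new cage.

Request a pilot of untreated day 10 dams, with litters equalized to six, tested with or without pups. Keep removed litters warm in another room, out of earshot. Allow 30 minutes on 5 cm of sawdust, then 20 minutes with the marbles, and count those at least two-thirds covered. The available evidence is from one laboratory, so you need local numbers.

The separated mean minus the pups-present mean approximates the largest drop you should plan on. Choose an expected difference within that range and calculate n = 16 × (SD / difference)² per group, using the separated dams' SD. If the SD were four and your target difference three, you would request 29 per group, all tested without pups.

Do not take the effect size from virgins either. Repeated low-dose citalopram can work in separated dams without affecting virgins.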